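Equal doses of the same protein ought to do the same thing, or so a researcher studying inflammation might think. But fluid from blood cells exposed to alpha-1-antitrypsin restrains an inflammatory messenger with only some commercial products. Purification probably decides the matter, by leaving one sulfur atom capped or exposed.

Cell biologists face something similar with antimycin A, which blocks respiration. A particular lot can arrest a heart-derived cell line that keeps growing in other lots. The reason remains unknown, and a routine stress test doesn't tell the lots apart.

Neither researcher would discover the problem by repeating the experiment from the same bottle.

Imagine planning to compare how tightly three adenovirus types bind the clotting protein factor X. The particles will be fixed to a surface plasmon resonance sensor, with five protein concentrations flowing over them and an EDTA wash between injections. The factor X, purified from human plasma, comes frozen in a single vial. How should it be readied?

Once again, one bottle underlies the whole conclusion, and its quirks will look like reproducible biology. Here the unlisted variable is factor Xa, the protein's enzymatically active form. It might nick the particles, although neither that explanation nor the direction of the error is established. An apparent preference for one type could be spurious. Changing suppliers, useful in the other cases, may simply bring more Xa.

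Bench experience indicates that traces of Xa disturb readings on some adenovirus types while leaving others alone, so identical protein does not guarantee an even contest. Disable the enzyme throughout the stock with GGACK, a covalent inhibitor, at 125 µM for 30 minutes on ice. Then dialyze into calcium-containing measurement buffer and recheck the protein concentration before injecting.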